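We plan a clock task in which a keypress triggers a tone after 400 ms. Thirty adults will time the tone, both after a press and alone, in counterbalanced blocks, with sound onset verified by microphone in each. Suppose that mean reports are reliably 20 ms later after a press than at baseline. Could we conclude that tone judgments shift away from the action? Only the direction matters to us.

**Best answer:** Most people would ask about audio lag, but your microphone check covers that.

A subtler issue is that a small average change can come from a handful of very different trials diluted among ordinary ones. In clock tasks, people sometimes report the press when asked for the tone. At your delay, doing so on 5% of trials would make the mean about 20 ms earlier. That is why an inward shift can't be called binding until each person's trials have been compared under false-report, null and causal-inference models.

To explain a result, though, those mistakes must pull in its direction, and your supposed shift is later. They may well occur, but reporting an earlier event could only have reduced it. Use the ordinary paired comparison of means, and conclude that tone judgments moved away from the action.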